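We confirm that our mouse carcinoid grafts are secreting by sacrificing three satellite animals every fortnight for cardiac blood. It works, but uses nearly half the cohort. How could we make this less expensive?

Switch to small survival bleeds from the study animals and drop the satellites. Secretion can be measured in far less blood than cardiac puncture provides, so you would nearly halve the cohort and gain a time course for each graft.

Take 50 to 100 µL from the saphenous vein into EDTA at baseline and every fortnight, at the same time of day. That fits the usual limit of 10% of blood volume per two weeks, about 140 µL for a 20 g mouse. Warm the animal first so the blood flows freely.

For serotonin, freeze 10 to 20 µL of whole blood with ascorbic acid and use LC-MS/MS, HPLC or an ELISA validated for that matrix. Avoid plasma serotonin from these bleeds, because even slight platelet activation swamps the true value. Spin the remainder for plasma 5-HIAA or, if the grafts are human, human-specific chromogranin A. Plasma 5-HIAA is especially useful with large tumors, when platelet serotonin can plateau.

If your assay needs more volume, first test whether diluted samples still read linearly. Otherwise, sending small samples to a core will probably cost less than grafting and housing satellites. Spot urine 5-HIAA corrected for creatinine is cheaper still to collect, but can stay near control levels despite secreting liver grafts. For those, also try serotonin itself in 24-hour urine, expressed as log(serotonin/creatinine). The better marker varies between models, so rely on either only after showing that it separates your grafted mice from controls.

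Once the collections are added to your animal protocol, use the next two sets of satellites for matched urine, saphenous and cardiac samples, since liver grafts can raise serotonin in the right heart without a clear peripheral rise. Once a survival sample proves reliable, save cardiac blood and histology for the endpoint, and batch frozen samples to avoid paying for partly used plates.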